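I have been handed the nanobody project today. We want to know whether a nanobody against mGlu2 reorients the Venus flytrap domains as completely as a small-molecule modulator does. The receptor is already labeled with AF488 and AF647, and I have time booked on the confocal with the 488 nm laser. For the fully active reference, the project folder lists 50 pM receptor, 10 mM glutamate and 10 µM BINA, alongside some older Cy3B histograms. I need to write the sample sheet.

Each event in these histograms comes from one receptor crossing the focus and briefly outshining the solution around it. That solution would hold 200,000 BINA molecules per receptor, and BINA contributes fluorescence when excited at 488 nm. The folder's recipe suited Cy3B because the laser was green. If I copy it, I could lose dim bursts, while stray donor counts drag down the apparent FRET of the very reference I am judging the nanobody against.

I will put 1 µM BINA on the sheet, pipetted from a stock diluted tenfold so that the solvent stays constant. With 10 mM glutamate, that should still reorient the receptor fully and let the bursts stand out. I will subtract rate times burst duration using each sample's own background in each channel, but that only corrects bursts I actually detect.

I know of only a qualitative account of this background, from a single microscope, so I will run buffer with and without BINA first. I will also try both doses on the Cy3B reorientation sensor in our detergent. Matching active fractions will tell me that my reference is still saturated.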